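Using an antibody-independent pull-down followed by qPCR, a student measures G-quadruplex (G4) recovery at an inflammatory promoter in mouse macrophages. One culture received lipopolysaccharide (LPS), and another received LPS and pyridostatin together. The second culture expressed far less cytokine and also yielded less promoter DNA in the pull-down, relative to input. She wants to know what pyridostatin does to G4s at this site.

**1. Does the lower recovery mean that pyridostatin destabilizes G4s?**

No. Either agent alone can raise promoter G4 recovery, while the two together can return it to baseline despite continued cytokine suppression. Against an LPS reference, a working stabilizer can therefore appear to remove G4s.

**2. Which comparison answers her question?**

She should compare pyridostatin with vehicle in cells that never receive LPS, keeping her original dose and exposure. For each of three independent experiments, she divides input-normalized recovery with ligand by that with vehicle. A quotient repeatedly greater than one supports stabilization there. It does not establish that G4s stay elevated during co-treatment or explain the cytokine effect.

**3. Could she keep her two conditions and switch to BG4 antibody staining?**

That is unlikely to help, because simultaneous or earlier LPS can also abolish the ligand's effect on BG4 signal. She needs the ligand-only sample with either readout. Pull-down evidence covers just one promoter, so running vehicle, each agent and the combination will show how her own site behaves.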